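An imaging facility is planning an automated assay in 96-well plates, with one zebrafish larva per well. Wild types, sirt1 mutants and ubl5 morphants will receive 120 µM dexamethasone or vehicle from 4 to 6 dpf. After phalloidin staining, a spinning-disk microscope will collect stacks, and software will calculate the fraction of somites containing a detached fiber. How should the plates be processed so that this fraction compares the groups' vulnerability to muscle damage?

Start with what the software detects, which is a fiber recoiled from its somite boundary. After two days of dexamethasone, atrophy genes are induced but fibers generally still look intact. Plates fixed at that point may give fractions near zero throughout, and better segmentation cannot find detachments that have not occurred.

The assay therefore needs a challenge before fixation. Holding awake larvae at 39 °C for one hour is a workable one, causing mild detachment in treated wild types and more in sirt1 mutants and ubl5 morphants.

To separate the drug's contribution from heat damage, prepare paired plates, each carrying every group with drug and vehicle. Warm one, verifying the water temperature in the wells, and leave its partner at 28.5 °C. Check that the groups swim comparably, fix promptly, and apply identical scoring settings. Reduce the heating time if vehicle-treated wild types show lesions.

For each group, subtract the vehicle fraction from the drug fraction on each plate, then compare those differences between plates. Whether the added lesions reflect swimming strain or direct thermal injury remains open, so label the output susceptibility to detachment under heat challenge.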